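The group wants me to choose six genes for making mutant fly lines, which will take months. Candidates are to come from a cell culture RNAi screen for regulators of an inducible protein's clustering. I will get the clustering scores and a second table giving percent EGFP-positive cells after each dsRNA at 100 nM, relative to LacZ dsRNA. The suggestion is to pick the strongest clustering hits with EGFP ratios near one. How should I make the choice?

Months of fly work will rest on what a ratio of one means. It says that the hit equals LacZ. In cultured fly cells at this dose, LacZ dsRNA can itself cut the share of cells expressing inducible EGFP. If ours does, a ratio of one means reduced expression, and my best hits might cluster less just because they make less protein. The ratios alone cannot reveal that.

First, I'll ask whether LacZ already matches untreated cells and an independent dsRNA in this assay at this dose. If so, I can use the table as it is.

Otherwise, I'll choose an unrelated dsRNA with no predicted 19-nucleotide matches to fly transcripts and prepare it exactly like LacZ. I'll write down how much loss of expression I can tolerate. Then I'll put untreated cells, buffer-only cells and both dsRNAs at 100 nM on a single plate, with the same induction. I want percent positive and per-cell intensity from three independent runs.

Should both dsRNAs match untreated cells well inside my limit, I can trust the existing baseline.

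Should both be about equally low, swapping one for the other gains nothing. I'll try a lower dose and keep comparing hits with a control at their own dose. Simply dividing by untreated cells could eliminate good genes for a loss that any dsRNA causes. If buffer alone reduces the signal, I'll go through the handling steps.

Should only LacZ be low, the trouble lies with that reagent. A short match silencing one host gene is a possible reason, but this plate would not establish it. I'll make the unrelated dsRNA the control and rerun the retained hits in both the EGFP and clustering assays. That course has been taken before, though without a parallel comparison to confirm that it removes the bias.

I'll then choose the six strongest clustering hits that preserve expression against the checked baseline.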